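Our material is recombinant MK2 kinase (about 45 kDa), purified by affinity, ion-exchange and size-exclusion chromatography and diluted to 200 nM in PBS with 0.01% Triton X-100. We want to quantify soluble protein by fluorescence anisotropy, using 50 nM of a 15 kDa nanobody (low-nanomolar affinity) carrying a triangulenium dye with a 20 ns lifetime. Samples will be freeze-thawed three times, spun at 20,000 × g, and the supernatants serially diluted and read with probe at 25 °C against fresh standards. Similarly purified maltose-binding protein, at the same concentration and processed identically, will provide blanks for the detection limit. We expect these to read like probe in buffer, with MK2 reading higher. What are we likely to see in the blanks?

The blanks will rise only if something slows the probe's tumbling or adds polarized light, so the size of the real signal is a useful yardstick. A 15 kDa nanobody has a rotational correlation time of roughly 6 ns, and the 60 kDa complex roughly 25 ns. With a 20 ns lifetime, they should retain about a quarter and just over half of the limiting anisotropy, respectively, although dye mobility will reduce both. A few percent of the probe would therefore have to bind something to shift a blank appreciably.

Could the maltose-binding protein preparation supply that? At 200 nM, it is only about 8 µg/mL, far too little to change viscosity. Nonspecific binding with a dissociation constant of 100 µM would occupy just 0.2% of the probe. Even a 1% contaminant would amount to only about 2 nM against 50 nM probe, and it would have to bind tightly, after surviving three purification steps, to matter before dilution.

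Triton deserves a look because its micelles are large enough to mimic MK2 if the dye entered them. However, 0.01% is about 0.16 mM, below the critical micelle concentration of roughly 0.2 to 0.3 mM. Freezing will concentrate it temporarily, but those micelles should disperse on thawing, before the probe is added.

Freezing can also acidify PBS and aggregate some protein. The spin will remove large particles, and any small aggregates left from so little protein should scatter negligibly beside the fluorescence of 50 nM dye. Protein lost to the pellet or tube walls would only make the blank more like buffer. The highest MK2 concentrations may saturate the probe, but your serial dilutions cover that, and it has no bearing on the blanks.

You are therefore likely to see blanks that read like probe in buffer, within measurement noise and with no trend across dilutions, while soluble MK2 reads higher. Go ahead as planned and use their scatter to set the detection limit.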